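Does agreement always add evidence? Two stains of a flagged blood culture can both look empty although yeasts later grow. The cells may be too scattered to reach the sampled drops, in which case changing the dye cannot help.

Similarly, two antibodies can highlight the same wrong band on a protein blot, probably because they target overlapping regions and cross-react alike. Each pair seems open to a single fault that fools both members.

Exercise.

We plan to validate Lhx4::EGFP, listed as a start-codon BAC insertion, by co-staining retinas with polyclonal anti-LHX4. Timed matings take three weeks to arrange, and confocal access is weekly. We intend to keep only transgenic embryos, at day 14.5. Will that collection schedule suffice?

Solution. The schedule provides only two readouts, and they may be linked. Like the blot's cross-reacting protein, the reporter can satisfy both, because it retains LHX4 residues that a polyclonal can bind. Overlap would exaggerate fidelity, and the embryos needed to find out would have been discarded.

A listed insertion may really be a fusion, making co-staining circular. Sequence the junction now, test the antibody on fusion-expressing cells, and keep nontransgenic littermates to check for transgene-dependent cytoplasmic staining. If the antibody binds, add day 17.5, when the native pattern has shifted. At both ages, score the cone marker RXRG against LHX4 in nontransgenics and against GFP in transgenics. Compare the marker-positive share of labelled cells and the labelled share of cones.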